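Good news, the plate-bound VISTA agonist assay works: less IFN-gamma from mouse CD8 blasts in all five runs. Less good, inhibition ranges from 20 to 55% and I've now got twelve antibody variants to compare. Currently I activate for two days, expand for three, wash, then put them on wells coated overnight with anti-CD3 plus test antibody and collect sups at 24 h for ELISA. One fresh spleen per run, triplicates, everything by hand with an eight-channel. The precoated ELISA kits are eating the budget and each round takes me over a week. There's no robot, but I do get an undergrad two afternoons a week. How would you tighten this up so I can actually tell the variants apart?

I'd freeze one large, pooled batch of blasts, removing spleen variation and five days per round. Confirm that inhibition survives thawing and overnight recovery. Sparse blasts can lose surface VISTA within a day, which may explain some of your spread, so try at least 3 million per mL through expansion, recovery and assay. That threshold is approximate, so check VISTA at plating and in isotype wells at 24 h.

Coat anti-CD3 at a submaximal dose, keeping total antibody constant with isotype, since competition for plastic can mimic inhibition. Test variants at 1, 3 and 10 µg/mL in triplicate, avoiding edge wells. Put isotype and your current agonist on every plate for normalisation. Run three thaws, then fully titrate the best three on independent mice.

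Switch to uncoated ELISA antibody pairs, which cost far less. Your undergrad can coat plates one afternoon and run batched frozen sups the next.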